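When a transposon pool grows on a carbon source that its parent cannot use, deleting the top-scoring gene does not always give a strain that grows well. In a Ralstonia strain on glutarate, deleting a hugely enriched repressor gives very little growth. Deleting a weakly enriched second repressor gives none, yet deleting both gives robust growth. Pursuing only the winner, or dropping a candidate because its single deletion fails, would miss the useful strain.

Fitness scores measure relative enrichment, so even a poor grower can score enormously when most of the pool cannot grow. That may explain the mismatch, or the insertion mutants may really grow better than the clean deletion, through cross-feeding, secondary mutations or effects on neighboring genes. Each mutant normally carries one insertion, so the screen does not test combinations. Why both deletions are needed is unconfirmed. One possibility is that they derepress different enzymes of the pathway.

Screen related substrates and a control carbon source alongside the target. List regulators with positive scores on the target, however far they trail the winner. Fitness above 1 with a t-score above 4 on at least one test substrate is a workable filter. One workable way to pick a partner is to look for strong enrichment on a related substrate but not the control, supported by neighboring catabolic genes or the targets of homologs. The glutarate partner, for example, scores strongly on adipate, which is one carbon longer.

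Grow an in-frame deletion of the top hit beside the wild type, in replicate, with the target as sole carbon source. If it grows poorly, add the partner deletion, even if that gives no growth alone. Compare the double with both singles and the wild type for lag, rate and final density. Include related substrates, because pool scores can miss costs: the top deletion alone worsens growth on adipate despite a neutral score there, while the double grows well. If the double also fails on the target, retest clones isolated from the enriched pool.

The need for both deletions rests on one repressor pair in one strain. On adipate, deleting the partner alone improves growth. On the eight- and nine-carbon diacids, which the parent already uses well, the double gives no clear benefit. Whether other pairs, organisms or substrate classes behave this way is not established, so check growth in any such project.

Keep a single deletion if it grows well enough on the substrates you need. Otherwise, test the double before discarding either gene.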